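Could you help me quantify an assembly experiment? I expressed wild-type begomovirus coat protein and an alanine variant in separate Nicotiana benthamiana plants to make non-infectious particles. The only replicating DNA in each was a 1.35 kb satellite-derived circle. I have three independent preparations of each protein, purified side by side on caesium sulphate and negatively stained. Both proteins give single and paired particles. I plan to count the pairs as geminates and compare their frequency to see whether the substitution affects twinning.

Your plan is sound. Pair counts become misleading with full-length DNA, around 2.7 kb, because two separate isometric shells can then occur together, probably tethered by one DNA molecule, even if the protein cannot fuse them. Your circle is half that length and fits inside one shell, so that source of false pairs is absent. You can count in the ordinary way.

1. Check that you pooled equivalent gradient fractions for both proteins, including those containing singles. Taking different slices of the gradient could change the proportions.

2. Have a colleague code the grids. Photograph fields at one magnification, using a preset pattern across several grid squares. Dilute any sample that is too crowded for individual particles to be distinguished.

3. Set size and quality criteria on wild-type images, and apply them throughout. Record broken, overlapping or unclear objects separately.

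4. Count each paired particle once as a geminate (G) and each isometric single as I. A few hundred particles per preparation is a reasonable starting point.

5. Calculate G/(G + I) for each preparation. Report all three values for each protein, along with the difference between the means and its confidence interval. The preparations are your replicates.

6. Check the control. With DNA of this size, expect somewhat under half of wild-type begomovirus particles to be geminate. That guide rests on limited evidence, so use your own wild type as the benchmark.

7. If any preparation has no geminates among n scored particles, give 3/n as the approximate 95% upper limit on its geminate fraction.

A variant fraction close to wild type, with a reasonably narrow interval, means the substitution is tolerated for twinning with this DNA. A consistently lower fraction suggests that it impairs the formation or stability of geminates. State the DNA length when you report the result.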